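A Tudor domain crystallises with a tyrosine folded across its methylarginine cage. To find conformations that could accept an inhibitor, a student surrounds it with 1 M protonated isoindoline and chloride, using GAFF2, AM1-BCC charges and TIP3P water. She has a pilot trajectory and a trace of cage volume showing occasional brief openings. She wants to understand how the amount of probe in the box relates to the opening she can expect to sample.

Probe-assisted opening requires encounters with available probes. To a first approximation, the encounter rate is k × f × c, where k is a rate constant, c is the nominal concentration and f is the fraction of probes that are free.

Setting f = 1 because cations repel ignores screening. For a monovalent salt in water, the Debye length is about 3 Å/√I, with ionic strength I in mol/L. At 1 M, this is shorter than the spacing of stacked rings. Charge therefore cannot guarantee dispersal, and this probe model can stack, lowering f.

To detect this, compute the pilot's ring-centre radial distribution function, g(r), and cluster sizes. Since the pair free energy is W(r) = −RT ln g(r), a strong peak at 3.5–6 Å with persistent stacks locates the well to be removed.

Removing it requires a wall that is high at contact and negligible beyond. Hold an uncharged dummy atom at each ring centre, and let dummy pairs interact through

U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6].

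With Rmin = 12 Å and ε = 0.0001 kcal/mol, U is about 53 kcal/mol at 4 Å, 3.6 at 5 Å and 0.4 at 6 Å. Pair populations scale roughly by exp(−U/RT), with RT near 0.6 kcal/mol, so close stacks vanish while distant pairs barely change. In Amber, enter Rmin/2 as 6 Å.

Combining rules would extend this wall to water and the cage itself. Zero the dummy's Lennard-Jones terms with every other type using ParmEd's changeLJPair.

Rerun, confirming that the peak disappears and g(r) levels off near one. Start with ten 20 ns replicas, dropping the first 10 ns of each, and seek open cages among the minor side-chain RMSD clusters.

These constants have support from only one probe and force field, so recheck g(r) for others. The wall can also stop two probes from sharing a pocket.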